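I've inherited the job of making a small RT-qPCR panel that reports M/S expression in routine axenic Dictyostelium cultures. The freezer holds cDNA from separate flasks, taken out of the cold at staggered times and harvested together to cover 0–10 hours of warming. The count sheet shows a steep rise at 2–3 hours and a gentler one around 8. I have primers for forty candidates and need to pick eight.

That steep rise tempts me, but messages peak before cells split, and by 3 hours I'd be measuring growth genes. My panel could read backward. Even the 1-hour flask won't help, since the first cycle after chilling poorly resembles normal M/S expression.

I'll set aside 0–2 hours and calculate ΔΔCt for 5–7 hours, ahead of the second division, with 3 hours as calibrator and normalizers checked for stability. I'll pick significantly elevated candidates that peak there and fall by 8 hours. Support for these windows is slim, so I'll check against PCNA-staged cells.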